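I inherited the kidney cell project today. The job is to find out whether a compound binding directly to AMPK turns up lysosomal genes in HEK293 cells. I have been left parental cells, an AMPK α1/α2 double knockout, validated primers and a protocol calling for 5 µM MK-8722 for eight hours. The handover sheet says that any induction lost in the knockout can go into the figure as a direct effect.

What would losing the response tell me? It would show only that AMPK is required. If the compound strains mitochondria and AMP builds up, that signal also runs through AMPK and vanishes in the knockout. At a few micromolar, I should allow for roughly half the Thr172 response coming from AMP sensing, so the concentration is my first problem.

I'll run half-log steps from 0.1 to 10 µM, keeping our medium and the eight hours, with vehicle as baseline and phenformin to show what stress looks like. Then I'll probe phosphorylation of ACC, raptor and Thr172. I want the first step where the substrates respond strongly and Thr172 has barely moved. That is probably no higher than 1 µM, though I can't assume guidance from brief treatments holds for eight hours.

If Thr172 rises early, I'll be suspicious, but bound drug can also slow its dephosphorylation. To decide, I'd compare cells expressing wild-type γ1 with cells expressing AMP-insensitive R299G. Direct induction should survive in the mutant, and anything driven by AMP should shrink.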